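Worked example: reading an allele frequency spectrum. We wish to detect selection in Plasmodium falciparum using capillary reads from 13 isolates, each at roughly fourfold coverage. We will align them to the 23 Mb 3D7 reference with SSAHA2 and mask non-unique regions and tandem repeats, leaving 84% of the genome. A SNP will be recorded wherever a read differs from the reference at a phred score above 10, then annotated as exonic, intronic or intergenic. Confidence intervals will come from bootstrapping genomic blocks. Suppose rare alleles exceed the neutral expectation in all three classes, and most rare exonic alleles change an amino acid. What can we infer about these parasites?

We can infer nothing about selection yet, because sequencing error alone could produce both patterns.

A phred threshold of 10 admits bases with error probabilities approaching 10%, and one discordant read creates a SNP. We are examining roughly a billion bases (13 × 4 × 19 Mb), so even 0.1% average error yields about a million false calls, against perhaps tens of thousands of real variants. Errors usually appear in one isolate, inflating rare alleles in every class. Roughly three-quarters of random coding changes alter an amino acid, which mimics deleterious variation. Bootstrapping merely resamples these errors.

We should require at least two concordant, high-quality reads per allele, validate some singletons independently and rebuild the spectrum.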